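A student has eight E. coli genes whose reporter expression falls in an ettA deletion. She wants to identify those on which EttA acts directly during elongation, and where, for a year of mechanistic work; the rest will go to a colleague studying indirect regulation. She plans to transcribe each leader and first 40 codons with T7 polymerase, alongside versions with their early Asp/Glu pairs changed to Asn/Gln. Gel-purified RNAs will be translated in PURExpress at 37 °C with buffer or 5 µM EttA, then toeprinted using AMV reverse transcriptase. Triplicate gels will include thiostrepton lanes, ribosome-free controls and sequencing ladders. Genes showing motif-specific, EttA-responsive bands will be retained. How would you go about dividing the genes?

A purified system suits this question, because an EttA response there cannot come from altered transcription or cell physiology. Reverse transcriptase stops caused by RNA structure are covered by the ribosome-free lanes, while thiostrepton helps separate initiation complexes from elongating ribosomes. EttA can inhibit early translation when ADP is high, but PURExpress regenerates ATP, so this is unlikely to dominate a short reaction. A motif-specific, EttA-responsive band would therefore be good evidence of direct action.

The greater risk lies in interpreting a missing band. A toeprint requires a ribosome to remain on the message until reverse transcriptase reaches it. Acidic residues early in a nascent chain can destabilise the ribosome, promoting subunit splitting or peptidyl-tRNA loss before much peptide occupies the exit tunnel. If EttA prevents that abortive event, it could increase protein output without leaving a distinct band in either lane: the ribosome falls off without EttA and moves on with it. Triplicates and Asn/Gln variants would not reveal this, and she could give away direct targets precisely because of their mechanism.

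Measuring completed protein avoids that dependence on a stable complex. It would also catch direct effects involving residues other than the pairs she has mutated, provided the templates include everything present in the responsive cellular reporters.

I would make one change, which is to divide the genes by reporter output in PURExpress, testing all eight fusions and their variants with and without EttA against an unaffected reporter. She should keep those that EttA specifically stimulates, then use the planned toeprints to establish the stage and position where possible. Motif-dependent rescue without a toeprint remains a good elongation candidate. Genes that translate measurably but respond in neither assay can go to her colleague as provisionally indirect. I am fairly confident that toeprints alone risk misclassification, though I cannot predict for how many genes.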